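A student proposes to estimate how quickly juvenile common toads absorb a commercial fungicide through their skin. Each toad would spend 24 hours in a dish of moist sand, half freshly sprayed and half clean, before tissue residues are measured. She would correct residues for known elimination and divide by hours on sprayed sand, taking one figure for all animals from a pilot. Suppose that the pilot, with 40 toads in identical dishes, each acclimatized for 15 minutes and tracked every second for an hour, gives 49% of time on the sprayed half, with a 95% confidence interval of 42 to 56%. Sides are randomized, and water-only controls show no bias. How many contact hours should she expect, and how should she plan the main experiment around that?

Multiplying 49% by 24 gives about 12 hours, with an interval of roughly 10 to 13. That only works if the first hour represents the following twenty-three, which the pilot did not observe.

There is a plausible reason it might not. A toad placed in a bare dish fifteen minutes earlier may still be circling and trying to escape, crossing both halves whatever is on them. Later it settles, and toads are known to rest with their permeable belly skin pressed against damp ground. Irritation that builds with contact could then make it leave sprayed resting spots and stay on clean ones. This would give an even split at first and marked avoidance over a day.

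Do the controls exclude that? Randomized sides and water-only dishes dispose of a side preference, but say nothing about a delayed response. Tracking every second only describes the early period more precisely. The toads might truly be indifferent, or become sluggish on the fungicide and stay longer, but commercial formulations often contain irritating solvents and surfactants, so I think later avoidance is more likely. If actual contact were six hours, dividing by twelve would halve her uptake estimate.

Nor is a longer pilot enough. The interval already implies a standard deviation of about 22 percentage points between animals, and long rests could widen it. Timing also matters for her elimination correction, because fungicide absorbed early has had longer to clear than fungicide absorbed just before sampling.

My best guess is therefore fewer than twelve hours, held with only moderate confidence, and the pilot cannot supply a figure reliable enough to divide by. Since her question concerns absorption, she does not need to offer a choice at all. She should spray the whole surface, so that contact time equals time in the dish, and calculate uptake under continuous exposure with the known elimination rate. Because removing the refuge risks a harmful dose, she should first watch a few animals at the intended application rate, and shorten the exposure for the main experiment if they show distress.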